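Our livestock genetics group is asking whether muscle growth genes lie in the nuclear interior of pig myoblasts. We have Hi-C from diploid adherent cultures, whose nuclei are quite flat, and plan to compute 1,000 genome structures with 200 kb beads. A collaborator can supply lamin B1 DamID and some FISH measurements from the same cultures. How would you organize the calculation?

The most important choice is how far down to include contacts between chromosomes. Aim for a probability of about 0.002, set independently of the limit within chromosomes. Trimming at 1%, or even 0.8%, removes a vast set of infrequent encounters whose combined pull places the chromosomes. Expected occupancy is population size times probability, so you will be keeping contacts found in just 1,000 × 0.002 = 2 structures. They belong in the model despite that small count.

Begin with the strongest contacts and admit weaker ones in batches, cycling between assignment and optimization until each batch converges. Compare radial profiles and A/B segregation over the final batches and over independent runs. Changes exceeding the variation between runs mean that the threshold still matters.

Accept the DamID offer, since Hi-C alone can predict lamina association poorly in flat nuclei. If your library has few interchromosomal contacts, fit some FISH data as well. Reserve other FISH loci for validation, because 0.002 is supported only by idealized simulation and may not transfer exactly to your material.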